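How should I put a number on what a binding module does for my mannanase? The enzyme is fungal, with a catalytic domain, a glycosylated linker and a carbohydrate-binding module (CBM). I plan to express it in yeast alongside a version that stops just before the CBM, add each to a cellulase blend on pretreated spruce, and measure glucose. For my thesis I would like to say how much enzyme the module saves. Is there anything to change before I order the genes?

Order a third gene, encoding the catalytic domain with no linker. Your planned control carries a leftover linker, which can be a handicap in itself and make the CBM look more useful.

With one fungal GH10 xylanase on milled rice straw, at low solids and conversion, leaving the linker on roughly quadruples the dose needed to double glucose release, relative to the bare domain. The intact enzyme outperforms both. Most likely the linker sticks indiscriminately to straw, though it might simply get in the way. Labs disagree on this effect, so treat it as something to test with your mannanase. Use the spruce itself, since isolated polysaccharides and stability measurements can miss it.

1. Express all three proteins in the same yeast.
2. Determine their melting temperatures and hydrolyse well below the lowest. If the bare domain melts early, try ending it a few residues past its last helix, keeping that version only if stability returns.
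3. Hold the cellulases constant and titrate each construct by moles, in replicate. A starting range is 0 to about 60 nmol per gram of glucan.
4. Measure glucose at 24 hours and interpolate the dose, D, at which each construct reaches the same yield. Repeat at several yields and estimate errors, because a small gap in yield can mean a large gap in dose.
5. Calculate D(bare)/D(intact), the net benefit of CBM and linker together, and D(with linker)/D(bare), the apparent effect of the leftover linker. Multiplied together, they give the number your original pair would have produced.

Neither truncation is certain to isolate the module's own contribution, so name the control beside each figure. If the truncations match within error on spruce, use either in your thesis. If they do not, give both ratios.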